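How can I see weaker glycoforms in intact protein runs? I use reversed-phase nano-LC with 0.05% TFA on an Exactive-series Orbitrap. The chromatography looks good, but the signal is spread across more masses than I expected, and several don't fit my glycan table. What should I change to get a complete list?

Look for spacings of 113.993 Da, which indicate TFA adducts. If you find them, enable All Ion Fragmentation at its lowest setting, 10 eV. That can reduce them by an order of magnitude where maximum in-source CID makes no difference. For nearly complete removal, also swap TFA for 0.05% difluoroacetic acid, accepting somewhat poorer separation. Halving TFA or mixing the acids won't clear them. This isn't established across instruments, so try each activation mode on and off, and watch for increased loss of sialic acid (291.095 Da).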